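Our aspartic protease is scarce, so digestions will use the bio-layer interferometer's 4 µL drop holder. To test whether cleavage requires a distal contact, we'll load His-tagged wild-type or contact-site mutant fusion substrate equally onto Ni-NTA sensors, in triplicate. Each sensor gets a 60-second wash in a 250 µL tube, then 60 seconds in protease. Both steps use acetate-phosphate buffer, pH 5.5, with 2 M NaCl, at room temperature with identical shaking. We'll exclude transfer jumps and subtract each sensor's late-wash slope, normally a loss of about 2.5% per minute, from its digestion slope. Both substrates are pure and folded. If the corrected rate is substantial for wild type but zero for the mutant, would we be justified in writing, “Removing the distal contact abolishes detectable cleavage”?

The corrected rate equals the slope in the protease drop minus the slope in the wash tube. It measures cleavage only if all other contributions are the same in both places.

If the distal contact is required, wild type should lose signal faster in protease, while the mutant continues at about 2.5% per minute. The same result would arise if the mutant were cleaved but its background loss slowed on entering the drop.

Misfolding, impurity and unequal loading are covered by the stated conditions. Weakened His-tag binding at pH 5.5 plausibly explains the background loss, and matched buffer keeps that chemistry initially constant. Excluding transfer jumps removes instantaneous offsets, but not changes in slope.

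The vessel, however, changes along with the enzyme. Identical shaking does not produce identical mixing in a 250 µL tube and a 4 µL drop. Released His-tagged protein can rebind to the dense Ni-NTA surface before escaping, so poorer mixing can slow the net loss. A small exposed drop also evaporates proportionally faster, cooling and concentrating the 2 M salt, which may cause continuous optical drift. Neither effect is measured in the tube.

The possible error matters. If background loss fell to 1% per minute in the drop, mutant cleavage of 1.5% per minute would give a corrected rate of exactly zero. A faster wild type would still look convincingly positive, and triplicates would reproduce the bias. A reduction in cleavage would thus be mistaken for abolition.

Protease binding could also add signal that offsets cleavage. Reversibly bound enzyme should leave on washing, so this can be checked without using more enzyme.

The sentence is therefore not yet justified. Run equally loaded sensors of each substrate through the same wash into a protease-free 4 µL drop, with matched timing and enzyme vehicle, and use that slope as the background. Return all sensors to the wash tube afterwards to compare retained signal. If the mutant remains indistinguishable from its blank on both measures, the sentence can be written, with the detection limit stated.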